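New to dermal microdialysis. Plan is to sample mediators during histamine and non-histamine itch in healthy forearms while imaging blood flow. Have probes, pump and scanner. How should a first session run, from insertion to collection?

Start with histamine versus vehicle, and add cowhage once sampling works. Use spicules for that, since they cause little flare, whereas injected extract can flare widely and blur your blood flow comparison. Allow about four hours.

- Acclimatise for 20 minutes and scan. Insert sterile probes intradermally through guide needles, over about 2 cm, at least 5 cm apart. Use ice for numbing, since local anaesthetic blunts itch and flare.
- Perfuse saline or Ringer's at 2 to 3 µL/min, and wait 90 to 120 minutes for insertion trauma to settle.
- Collect two 10-minute baselines, prick the stimulus in beside the membrane, and collect for another hour. Scan and rate itch every minute initially.
- Keep vials on ice, weigh them to check volume, and freeze at −80°C.

Rehearse on the bench to measure recovery and tubing delay. Proteins need high-cutoff membranes, and applied histamine will swamp any released histamine at that site.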